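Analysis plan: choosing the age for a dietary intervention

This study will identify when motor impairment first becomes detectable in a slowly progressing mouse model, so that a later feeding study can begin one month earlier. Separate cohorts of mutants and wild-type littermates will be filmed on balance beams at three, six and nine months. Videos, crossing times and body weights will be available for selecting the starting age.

The earliest impairment will be mild, and timing can overlook a mild deficit. In at least one such line, mice often crawl across at roughly the speed of walking. Dating onset from times could therefore start the diet too late.

At each age, a blinded observer will classify three trials per mouse on 12, 10, 8 and 6 mm beams as walks, crawls or failures, using prespecified definitions. We will compare the proportions of mice walking at least twice by Fisher's exact test, at 0.0125 per diameter within each age. Times and hindlimb slips will be tabulated by style.

Because laboratories differ on whether crawlers are also slower and which beam first exposes a deficit, we will compare times by style and genotype at every diameter. Crawling probably indicates poor coordination, but may also involve fear, motivation or build, so that interpretation will await weight, strength and gait checks.

Feeding will begin one month before the earliest age with a clear deficit in walking, time or slips.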